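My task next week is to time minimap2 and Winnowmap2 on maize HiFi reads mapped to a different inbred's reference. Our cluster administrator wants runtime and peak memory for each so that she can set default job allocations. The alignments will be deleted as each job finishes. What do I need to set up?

Maize mapped to another line does cause trouble when variants are called, since reads from sequence lacking a one-to-one counterpart can generate false SNVs even in trusted regions. But these alignments are going straight in the bin. Nobody will use a variant from them, so an ordinary timing comparison answers the question.

I'll give both programs the same complete read set, reference, node type and thread count, each with its HiFi settings. The input should be the size that users normally submit. I'll record versions and commands, and use GNU time to capture elapsed time, CPU time and maximum resident memory.

Index building and Winnowmap2's repetitive k-mer counting get their own entries, as preparation may be reused between jobs. I'll keep the output format and storage location identical, and repeat each run a few times in alternating order on an otherwise idle node.

Then I'll send the administrator the median runtime and highest memory use for each aligner, with suggested allocations that leave some headroom.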